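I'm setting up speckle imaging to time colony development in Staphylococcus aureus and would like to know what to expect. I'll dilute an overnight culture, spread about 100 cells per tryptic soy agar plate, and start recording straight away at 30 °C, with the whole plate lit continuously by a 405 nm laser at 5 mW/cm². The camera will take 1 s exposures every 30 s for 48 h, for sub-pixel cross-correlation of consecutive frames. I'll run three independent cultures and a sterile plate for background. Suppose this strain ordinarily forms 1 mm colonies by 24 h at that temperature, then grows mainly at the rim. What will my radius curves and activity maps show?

If this run failed while the sterile plate looked perfect and all three cultures agreed, I would look at the illumination, since every inoculated plate receives it and the blank cannot report biological harm.

Heating is one possibility. Even if fully absorbed, 5 mW/cm² is only 50 W/m², which would warm a plate by roughly a few degrees at most. Starting from 30 °C, that might speed growth somewhat or dry the agar, but it wouldn't stop S. aureus.

The photochemistry is much more serious. Light at 405 nm excites the bacterium's own porphyrins, generating reactive oxygen species, and can also produce peroxide through flavins in the medium. Your plate receives 18 J/cm² each hour, about 430 J/cm² by 24 h and 860 J/cm² by 48 h. Doses of roughly tens to a couple of hundred J/cm² typically kill S. aureus by orders of magnitude. The short camera exposures don't help, because the laser stays on. Your founders are isolated cells on an aerated surface, with no overlying biomass to shield them, and they will reach damaging doses during lag and their first few divisions. Repair and pigment may offer some protection, but are unlikely to be enough.

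I therefore expect few or no colonies, radius curves that are mostly flat or undefined, and activity maps resembling the sterile plate, rather than 1 mm colonies with active rims. Any survivors will probably be late, small and concentrated in dimmer areas, so their timing won't represent normal development.

Switch to a red or near-infrared laser, such as 660 or 785 nm, at low power, and shutter it between frames. Shuttering your present laser would cut the dose thirtyfold, to about 14 J/cm² per day, but that still needs validating. Either way, compare colony counts and sizes with an inoculated, light-shielded plate in the same enclosure.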